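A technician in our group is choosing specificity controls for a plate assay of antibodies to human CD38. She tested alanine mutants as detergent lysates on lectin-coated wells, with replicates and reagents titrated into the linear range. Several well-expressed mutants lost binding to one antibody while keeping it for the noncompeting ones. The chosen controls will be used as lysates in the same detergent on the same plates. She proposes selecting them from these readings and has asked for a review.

Readings like these arise when detergent releases a glycoprotein from membranes, a lectin retains it through its sugars, and antibodies bind whichever epitopes are then accessible. They describe the solubilized, captured protein. Trouble can arise when someone uses them to claim that the fold tolerates substitution in a membrane, since staining fixed, permeabilized cells may flag considerably more mutants. Such a claim would require repeating the panel on cells, passes included.

Her controls, however, will be used in the same detergent and on the same plates as in the screen. She has measured exactly the property she needs, and cell staining would not change the choice.

She should go ahead. For each antibody, she can calculate 100 × (mutant − mock)/(wild type − mock), then choose mutants that consistently give less than 25% with the target antibody and more than 75% with the noncompeting ones. The record should identify them as specificity controls for solubilized, lectin-captured CD38 and give the buffer and dilutions used.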